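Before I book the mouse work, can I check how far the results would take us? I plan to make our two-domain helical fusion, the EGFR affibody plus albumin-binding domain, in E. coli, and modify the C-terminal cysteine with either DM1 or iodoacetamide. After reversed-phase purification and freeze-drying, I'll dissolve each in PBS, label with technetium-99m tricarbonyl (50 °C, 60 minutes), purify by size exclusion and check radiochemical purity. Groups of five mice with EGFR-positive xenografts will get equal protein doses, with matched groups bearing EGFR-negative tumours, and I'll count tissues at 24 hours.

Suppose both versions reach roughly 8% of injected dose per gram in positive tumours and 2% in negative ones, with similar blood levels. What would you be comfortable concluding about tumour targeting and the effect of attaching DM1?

If I imagine this conclusion turning out wrong despite clean controls, I look first at folding. Radiochemical purity shows that technetium is attached, and size exclusion removes free label, but neither shows that the protein still binds. Could solvent, freeze-drying and an hour at 50 °C have spoiled both versions equally? These are small helical domains with no disulfides to scramble, and they generally refold readily, so that is mild treatment for them. The supposed result also argues against serious damage, since largely misfolded protein would hardly give a fourfold preference for positive tumours. A small inactive fraction would lower uptake somewhat without changing the interpretation.

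My other candidate is passive accumulation. An albumin-bound protein enters tumours through leaky vessels, and two xenograft lines can differ in permeability and blood content. The negative tumours put that background at about 2% per gram, so the positive line would need to trap roughly four times as much without any receptor involvement. Some difference is likely, but one that large is a much less convincing explanation than EGFR binding. A blocking group or nonbinding affibody would refine the specific share, though the basic reading doesn't hinge on it. Similar blood levels also make it unlikely that a difference in exposure is hiding a large loss of targeting with DM1.

I would be comfortable concluding that both constructs target tumours in an EGFR-associated way, with about fourfold higher uptake in positive tumours, and that attaching DM1 does not substantially alter tumour uptake or blood level at this dose at 24 hours. Five mice per group could miss a modest difference, and because the label follows the protein, the result wouldn't establish drug release or efficacy. For the targeting question, I would book the work as planned.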